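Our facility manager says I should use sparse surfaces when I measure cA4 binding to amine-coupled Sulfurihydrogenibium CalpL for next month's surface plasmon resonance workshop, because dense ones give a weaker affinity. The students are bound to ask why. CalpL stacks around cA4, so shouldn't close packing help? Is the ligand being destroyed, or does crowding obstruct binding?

The ligand is being cleaved. Densely coupled CalpL molecules assemble into an active nuclease, and a 1:1 fit reads product release as dissociation, raising the KD roughly 50-fold. Non-cleavable 2′F-cA4 shows no such density dependence. Whether crowding also affects binding of intact cA4 is unsettled, but spacing the proteins out works either way.

For the workshop, start coupling at 1000 nM and halve the concentration on successive surfaces until the cA4 KD stops falling. Run 2′F-cA4 throughout, and have the students report the plateau with the analogue's matching value.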